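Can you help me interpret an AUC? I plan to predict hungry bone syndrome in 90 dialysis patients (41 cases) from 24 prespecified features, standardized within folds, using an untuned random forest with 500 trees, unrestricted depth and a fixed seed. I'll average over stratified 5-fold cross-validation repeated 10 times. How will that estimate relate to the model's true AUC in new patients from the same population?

The important detail is that the features and forest settings are fixed in advance, with preprocessing inside the folds. The held-out patients never influence the model that scores them, so there is no selection optimism.

Could the result depend on choosing 500 trees? Adding trees only reduces the randomness in the forest's average vote. At 500, the Monte Carlo standard error of a predicted probability is at most about 0.02, enough to swap a few nearly tied patients but to move the averaged AUC by only thousandths, roughly. Since you aren't picking the tree count or seed for its score, that noise has no favourable direction. Five hundred is ample, and unrestricted depth is normal for a forest, with any overfitting already reflected in the held-out scores.

Your estimate should therefore be close to unbiased, and slightly pessimistic on average, because each fold trains on 72 patients while the final model uses all 90. A rough allowance for that is 0.01 to 0.02.

Sampling uncertainty is larger. With 41 cases and 49 non-cases, an AUC near 0.8 has a standard error of roughly 0.05, giving a 95% range of about ±0.10. The ten repeats smooth out lucky splits but add no patients, so don't treat the 50 fold scores as independent when calculating an interval. Read the average as a fair estimate of performance in new patients, to about that precision.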